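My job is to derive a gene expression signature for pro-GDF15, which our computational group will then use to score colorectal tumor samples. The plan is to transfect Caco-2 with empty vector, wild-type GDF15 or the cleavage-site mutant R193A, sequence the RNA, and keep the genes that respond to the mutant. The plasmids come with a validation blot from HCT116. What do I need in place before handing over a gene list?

The usual approach would be to accept the HCT116 validation and label every R193A-responsive gene a precursor target. Its flaw is that processing depends on the host. R193A shifts secreted GDF15 toward precursor in HCT116, SW480 and LoVo, but Caco-2 expressing it still yields a mature-sized band. My signature could include responses to mature protein, and every tumor score would inherit that ambiguity.

Before sequencing, I'll express C-terminally tagged wild type and mutant side by side in our Caco-2, run both conditioned media on one reducing blot, and probe for the tag to exclude the cells' own GDF15. Lysates won't help, since they hold almost only precursor even with wild type.

A mature-sized band in both lanes means an incomplete block. I'd then first try scanning the entire precursor, mature domain included, for two arginines separated by two residues, although that only suggests backup sites.

The list goes out as a precursor signature only if the mutant's mature band is negligible. Otherwise I'll deliver it as "R193A-responsive genes."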